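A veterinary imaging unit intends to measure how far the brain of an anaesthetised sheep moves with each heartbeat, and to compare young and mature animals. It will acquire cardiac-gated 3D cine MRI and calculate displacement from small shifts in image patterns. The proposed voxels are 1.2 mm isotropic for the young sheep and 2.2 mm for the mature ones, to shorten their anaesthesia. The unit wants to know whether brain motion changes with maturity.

The detail that matters is that voxel size changes together with age. Any effect of resolution would be indistinguishable from an effect of maturity.

Nor is it safe to suppose that larger voxels merely dampen the estimate. In human brains imaged with balanced steady-state cine at 3T, the phase-based optical flow method 3D q-aMRI gives visually consistent fields from 1.2 to 1.8 mm and larger displacements at coarser sizes. The increase survives matching of matrix and physical smoothing. Whether sheep brains show the same behaviour is not established, so the unit should check before committing to a protocol.

Scan one representative sheep four times in a single session, alternating between 1.2 and 2.2 mm. Pad the volumes to one matrix, smooth over the same physical distance, and express each region's displacement in millimetres. A difference between sizes that clearly exceeds the difference between repeats indicates that resolution affects the measurement.

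For the main study, take 1.2 mm as the default for both ages, hold the processing fixed, and exclude 2.2 mm scans from the age comparison.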